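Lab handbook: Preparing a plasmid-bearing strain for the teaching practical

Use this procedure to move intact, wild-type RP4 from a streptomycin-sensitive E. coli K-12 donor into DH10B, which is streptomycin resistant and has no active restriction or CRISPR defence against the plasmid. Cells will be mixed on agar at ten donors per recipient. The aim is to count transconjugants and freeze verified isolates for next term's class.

A large donor excess is a concern when RP4 machinery delivers a suicide transposon vector. Those vectors lack entry exclusion, so recipients are harmed by repeated mating, and adding trbK is worthwhile when yield is limiting. This cross transfers the whole of RP4 into a host that lets it establish. The plasmid brings its own trbK and protects each new host, so follow the ordinary procedure with no added gene.

1. Grow the donor in LB with kanamycin and the recipient in LB with streptomycin. Selection ensures that the donor culture carries RP4 and confirms the recipient's marker.

2. Wash both cultures and resuspend them in plain LB. Carried-over antibiotic would otherwise inhibit the other parent during mating.

3. Estimate cell densities, mix at the planned ratio, and spot the mixture onto LB agar. RP4 transfers best on a solid surface. Spot each parent separately as well, to provide controls for the selection.

4. Incubate for 5 hours at 30°C. This allows time for transfer and for expression of the plasmid's resistance genes. Keep the time fixed between batches so that their counts can be compared.

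5. Resuspend each spot in a measured volume and prepare tenfold dilutions. Recording the volume lets you convert colonies to cells per mating.

6. Plate on streptomycin plus kanamycin to select transconjugants, and on streptomycin alone to count all recipients. Plate the single-parent controls on both drugs together. Growth there indicates contamination, spontaneous resistance or faulty plates, and calls for a repeat with fresh materials.

7. Report transconjugants per mating and per recovered recipient. These give the class an expected yield and transfer frequency.

8. Restreak several colonies on the double selection to remove residual donors, and confirm tetracycline resistance as a second RP4 marker. Freeze the confirmed isolates in glycerol and use them for the practical.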